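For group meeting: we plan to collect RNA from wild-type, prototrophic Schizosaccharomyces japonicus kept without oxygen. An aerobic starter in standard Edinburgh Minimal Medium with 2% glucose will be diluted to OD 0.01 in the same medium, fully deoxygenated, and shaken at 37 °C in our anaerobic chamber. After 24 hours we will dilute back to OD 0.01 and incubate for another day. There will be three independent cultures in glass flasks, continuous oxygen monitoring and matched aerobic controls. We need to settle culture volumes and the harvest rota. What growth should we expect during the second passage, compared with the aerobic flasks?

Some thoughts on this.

For most yeasts, the expectation would be a first passage supported by stored lipids and a second that stalls, because sterol synthesis and fatty acid desaturation require oxygen and this medium supplies neither ergosterol nor oleate. Continued growth would require membranes that work without those supplements.

S. japonicus has such membranes. It carries a squalene-hopene cyclase that makes hopanoids without oxygen, providing sterol substitutes, and it makes asymmetric saturated phospholipids with one short acyl chain that help maintain fluidity. Diluting out aerobic lipids should therefore not stop it, and 37 °C is both well tolerated and favorable for fluidity. Loss of respiration should cost little, since this species lives essentially by fermentation even in air. Its pyrimidine synthesis likewise does not depend on a working respiratory chain.

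Vitamins offer another route to a late stall. The medium supplies nicotinic acid, pantothenate and biotin, covering the main concerns. It lacks thiamine, whose synthesis without oxygen is less certain, but that falls short of grounds to predict arrest or change the medium.

The practical issue is then harvest timing. Going from OD 0.01 to 0.5 takes about 5.6 doublings. At assumed doubling times of two to three hours, that is roughly 11 to 17 hours, and faster aerobic flasks would arrive earlier. By 24 hours, both sets could have left exponential growth. Readings from the first passage should set the rota, with each second-passage flask harvested at the same OD. About 50 mL per culture should comfortably cover monitoring and RNA extraction.

Expect sustained anaerobic growth through the second passage without lipid supplements, at a rate comparable to or somewhat below that of the aerobic controls, though results for anaerobic growth in this medium differ between laboratories. Confidence is fairly high for continued growth and lower for the exact rate, so use equal volumes and allow the anaerobic harvest to fall several hours later.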